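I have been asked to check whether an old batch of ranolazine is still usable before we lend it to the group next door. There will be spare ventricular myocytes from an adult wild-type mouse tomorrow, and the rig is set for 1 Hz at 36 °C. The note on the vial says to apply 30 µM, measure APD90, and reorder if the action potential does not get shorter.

A quick verdict could condemn a good batch. I should expect active ranolazine to lengthen APD90 here while blocking late sodium current. Mice have little IKr, but other targets presumably remain. I will therefore judge the batch by late current inhibition in voltage clamp, alongside fresh drug. To check that these cells can shorten, I will use the more selective eleclazine at 10 µM, which works even in healthy cells. The evidence for these directions is modest, so I will compare each response with its own baseline and time-matched vehicle.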